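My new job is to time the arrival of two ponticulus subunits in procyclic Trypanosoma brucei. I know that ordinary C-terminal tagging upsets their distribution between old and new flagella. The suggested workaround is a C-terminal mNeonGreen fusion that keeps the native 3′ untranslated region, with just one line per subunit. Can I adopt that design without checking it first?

No. Standard C-terminal tagging disrupts the old-flagellum enrichment these proteins show with N-terminal tags, but keeping the untranslated region may leave that problem intact if the tag itself interferes. I need an N-terminal partner for each line, also with its native 3′ region and fast-maturing mNeonGreen. I will compare their new-to-old ratios of background-subtracted signal per unit length across flagellum growth. Since either fusion can shift timing, I will build both and settle any mismatch by antibody staining or electron microscopy of untagged cells.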